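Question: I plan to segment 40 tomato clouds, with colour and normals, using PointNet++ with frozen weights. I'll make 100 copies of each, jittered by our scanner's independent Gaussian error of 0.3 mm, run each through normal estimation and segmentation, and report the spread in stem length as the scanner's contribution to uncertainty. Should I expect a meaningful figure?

Best answer: Tiny jitter on a few dozen plants resembles a known training problem. A flexible model shown nearly identical examples over and over can memorise them. That is probably why scanner-sized jitter does so little when training on clouds like yours, while a shape-destroying 4-11% of plant height can add about 15 points of stem F1.

But memorising requires a model that is learning from the copies, and your weights are frozen. You are propagating measurement error through a fixed calculation, and for that the simulated error should match the real one. Larger noise would describe a scanner you don't own.

So yes, expect a fair estimate of how much random scanner error moves your stem lengths. Keep 0.3 mm and report the standard deviation for each plant.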